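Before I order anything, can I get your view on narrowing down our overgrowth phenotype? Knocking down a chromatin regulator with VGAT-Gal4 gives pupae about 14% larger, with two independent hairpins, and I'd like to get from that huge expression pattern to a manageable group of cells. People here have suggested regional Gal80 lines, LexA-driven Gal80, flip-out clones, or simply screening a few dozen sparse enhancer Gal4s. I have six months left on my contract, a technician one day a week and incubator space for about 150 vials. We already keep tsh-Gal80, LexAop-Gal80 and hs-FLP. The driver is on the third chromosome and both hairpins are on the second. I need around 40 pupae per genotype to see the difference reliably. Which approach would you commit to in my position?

I'd commit to Gal80 subtraction, starting with tsh-Gal80 now and following with a few LexA lines. It keeps the driver you know works. Sparse Gal4s and flip-out clones may hit too few cells to give a detectable fraction of a 14% effect, and each clone is unique when you need 40 comparable pupae.

Order Ilp2-Gal4 and Ilp2-LexA now, because the common VGAT-Gal4 also labels the larval brain's insulin-producing cells, which regulate growth. Your gene may not act there, but it's quick to check: cross Ilp2-Gal4 to both hairpins and stain your VGAT pattern for Ilp2. If they overlap, make Ilp2-LexA your first LexA subtraction. Full rescue would narrow the search to about 14 cells.

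Spend the first six to eight weeks building and testing tsh-Gal80 with VGAT-Gal4. Losing the overgrowth implicates the nerve cord, while keeping it points towards the brain or subesophageal zone. Meanwhile, combine LexAop-Gal80 with the driver or stronger hairpin, and order six to eight broad LexA lines, checking insertion chromosomes first.

Use months three and four to test those covering the implicated region. Eight lines, each with a matched control lacking the hairpin, at four vials per genotype take 64 vials, leaving room for stocks and an unsuppressed positive control. Keep density at about 30 larvae per vial, separate the sexes, and have your technician photograph and measure pupae. Check suppression with UAS-GFP before trusting a negative or a partial rescue.

Reserve the last two months for the second hairpin and imaging. A region or broad population is a realistic endpoint. I'd switch to about a dozen sparse Gal4s within that region if suitable LexA lines don't exist or the stocks aren't ready by month three, since they need only one cross.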